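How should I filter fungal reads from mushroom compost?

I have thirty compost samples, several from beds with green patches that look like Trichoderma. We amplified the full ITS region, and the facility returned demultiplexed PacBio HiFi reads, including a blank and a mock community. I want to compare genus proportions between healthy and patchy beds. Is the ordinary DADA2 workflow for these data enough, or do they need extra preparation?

Best answer: The ordinary workflow is appropriate.

Extra preparation matters with paired Illumina ITS2 data, where quality can plunge partway through reads from genera such as Trichoderma. The damaged pairs fail filtering or merging unless a sliding window trims them first. You have HiFi reads, however. Each is a consensus of repeated passes around one molecule and covers the whole amplicon. There is no cycle-by-cycle decay to remove and no mate to merge. Cutting these reads at a local dip would only turn complete sequences into fragments.

Go ahead as follows.

1. Run removePrimers with your forward primer, the reverse complement of your reverse primer and orient=TRUE.
2. Inspect the length distribution. Choose generous limits, because ITS length differs among fungi, and avoid truncating to a fixed length.
3. Run filterAndTrim with those limits. Reasonable starting values are maxN=0, minQ=3, maxEE=2 and rm.phix=FALSE.
4. Dereplicate, then run learnErrors with errorEstimationFunction=PacBioErrfun and BAND_SIZE=32. Check the fit with plotErrors, particularly if the instrument bins its quality scores.
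5. Denoise with dada, using that error model and band size, and build the sequence table.
6. Remove chimeras with removeBimeraDenovo, then assign taxonomy against UNITE.
7. Tabulate the reads remaining at each stage. Examine the blank for contaminants, and confirm that the mock's members appear.
8. Sum counts by genus, divide by each sample's total and compare healthy with patchy beds, treating the bed as the unit of replication.

As with any ITS survey, read proportions only approximate biomass, because copy number, extraction and amplification differ among fungi. Culturing from a green patch will give you an independent check on its identity.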